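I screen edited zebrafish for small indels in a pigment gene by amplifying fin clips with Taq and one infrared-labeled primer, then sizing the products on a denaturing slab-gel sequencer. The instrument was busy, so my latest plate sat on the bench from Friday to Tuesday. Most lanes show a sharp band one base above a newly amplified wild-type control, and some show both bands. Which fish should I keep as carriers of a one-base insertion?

Most people would heat the samples in fresh formamide and load another gel. That helps exclude secondary structure, but cannot remove an added nucleotide, so a persistent band would not prove an insertion.

Taq left in a finished reaction can put a second untemplated base after the usual A. A few days on the bench can convert most or all of a susceptible product, making wild-type fish look edited on any instrument with single-base resolution. Refrigeration only slows this.

1. Reamplify the fin DNA alongside wild type, and load portions immediately.
2. Mix the remainder at once with three volumes of formamide, or freeze it at −20°C.
3. Choose carriers from this fresh gel only.
4. Leave one extra wild-type reaction untreated on the bench for four days, then run it beside the stabilized one. Susceptibility depends on primers and master mix, so you need this check. A shift in only the untreated tube points to continuing enzyme activity.

Do not try to tidy the doublets with more Taq or longer final extension, since either can strengthen the upper band.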